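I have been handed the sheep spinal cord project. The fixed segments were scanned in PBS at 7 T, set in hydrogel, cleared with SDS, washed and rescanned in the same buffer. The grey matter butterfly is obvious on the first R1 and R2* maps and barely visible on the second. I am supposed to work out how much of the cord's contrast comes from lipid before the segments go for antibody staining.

Ordinarily I would credit the whole drop to lipid, but that would count dilution as lipid too. Cleared tissue can reach triple its volume, and PBS washes leave it enlarged. The remaining protein could be spread too thinly to show.

So I will hold back the staining and soak the segments in 47.5% 2,2′-thiodiethanol (TDE), which should bring them to about their starting size. Once volumes and rates settle, I will rescan beside a vial of the medium and check grey and white volumes against the first images. For each rate, I need C = R(white) − R(grey), then 1 − C(after)/C(baseline). I will report that loss for both PBS and TDE.

Some of the butterfly may reappear, although the evidence for recovery is thin and may not carry over to sheep cord. TDE also changes relaxation and adds its own signal, so I must inspect the vial and echo decays. Neighbouring tissue needs checking for lost iron and leftover white matter lipid. Even then, I cannot call either number a pure lipid fraction.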